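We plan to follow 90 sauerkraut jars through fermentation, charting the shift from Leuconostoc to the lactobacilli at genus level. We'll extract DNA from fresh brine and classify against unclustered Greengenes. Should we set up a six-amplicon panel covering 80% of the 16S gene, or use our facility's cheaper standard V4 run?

Either way you'll be naming organisms from part of a gene, using a reference packed with similar entries. Any entry that differs from yours only outside the reads is indistinguishable from it. For exact identification this is serious: V4 isolates about a fifth of Greengenes entries, and even six regions isolate only about 40%.

But that limit bites when you need to tell very close relatives apart, and you are charting genera. One region is commonly enough at that rank, and V4 readily separates Leuconostoc from the lactobacilli. You don't need to know which Leuconostoc accession produced a read in order to count it.

Take the standard V4 run, classify as usual, and plot the genus totals over time.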